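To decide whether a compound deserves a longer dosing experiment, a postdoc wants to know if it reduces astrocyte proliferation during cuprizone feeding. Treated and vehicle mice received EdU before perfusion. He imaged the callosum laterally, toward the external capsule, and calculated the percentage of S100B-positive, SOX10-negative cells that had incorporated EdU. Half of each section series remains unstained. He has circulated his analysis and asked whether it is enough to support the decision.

His percentage describes only astrocytes that express S100B, and this far from the midline about a third may lack it. Those cells need not divide at the same rate. If the compound changes which cells express S100B, the EdU index could move with no change in proliferation.

He should settle which cells to count first:

1. Stain remaining sections from both arms for GFAP, S100B, SOX10 and DAPI, and image matching lateral positions.
2. Pool all SOX10-negative cells carrying either astrocyte marker. Divide the number positive for each marker by that pool to estimate its coverage. This is a ceiling, because cells with neither go undetected.
3. Choose the marker with high, comparable coverage in both arms. In this demyelinated region, expect to prefer GFAP despite its harder segmentation.
4. Recalculate the EdU index with that marker. Assign GFAP to a nucleus only when it continues into that cell's body or processes in three dimensions, since fibers also pass dividing microglia. Verify this by blinded manual scoring in each arm.

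The compound might also alter GFAP expression, so he should confirm any effect with locally validated ALDH1L1 before committing more animals.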